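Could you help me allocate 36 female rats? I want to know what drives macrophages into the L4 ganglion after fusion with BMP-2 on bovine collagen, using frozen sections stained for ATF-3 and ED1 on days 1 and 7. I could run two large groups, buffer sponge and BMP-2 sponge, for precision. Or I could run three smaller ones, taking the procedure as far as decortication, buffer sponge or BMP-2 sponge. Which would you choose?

In your first design, everyone receives the delivery step. Its effects therefore cancel, however precisely you measure. Cell biologists face this when they change the medium to dose Chlamydia-infected cultures: refeeding itself dampens the histone methylation under study, and only untouched wells expose the loss.

Your shared step is implantation. Similar counts in two implanted groups would invite you to blame surgery, inflating its share and shrinking the implant's.

Choose three groups. Even with just buffer in it, collagen can recruit macrophages to ganglia and nerves that it probably isn't touching. ATF-3 cannot substitute for the extra group, because the operation alone can raise it as much while attracting fewer macrophages. Keep the exposure identical, and count ED1-positive cells per area in ganglion and nerve. Compare BMP-2 with buffer for the drug's contribution, and buffer sponge with decortication alone for the carrier's.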